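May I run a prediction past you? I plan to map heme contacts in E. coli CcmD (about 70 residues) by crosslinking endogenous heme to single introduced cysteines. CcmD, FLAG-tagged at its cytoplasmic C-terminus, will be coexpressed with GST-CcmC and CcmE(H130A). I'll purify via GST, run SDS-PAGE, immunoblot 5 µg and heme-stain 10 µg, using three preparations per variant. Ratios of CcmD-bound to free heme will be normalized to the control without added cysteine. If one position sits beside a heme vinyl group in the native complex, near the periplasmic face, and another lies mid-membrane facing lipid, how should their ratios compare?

Crosslinking requires a thiol to stay within a few ångströms of a heme vinyl group. CcmE(H130A) cannot accept heme covalently, so heme lingers in the complex during hours of expression, giving even a slow reaction time to proceed. A lipid-facing cysteine at mid-membrane, roughly 10 to 15 Å deeper and pointing away, meets only occasional passing heme.

The FLAG tag adds about 1 kDa and several charges to an 8 kDa protein, so disruption deserves consideration. However, it sits on the already hydrophilic cytoplasmic end, roughly 30 Å or more from the periplasmic site. To erase the contrast it would have to prevent assembly or reposition the helix. That is unlikely, and recovery of CcmD with heme-containing GST-CcmC checks assembly directly.

Signal should also be sufficient. Ten micrograms of a roughly 80 kDa complex is about 125 pmol. Even 10% heme occupancy and 10% crosslinking gives around 1 pmol, within reach of a sensitive heme stain. Tagged CcmD, near 9 kDa, runs fairly close to free heme at the front, but a high-percentage or Tricine gel separates them, and the immunoblot locates the band.

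The vinyl-adjacent position should therefore give the clearly higher normalized ratio, plausibly twofold or more, while the lipid-facing position should stay near the control value of one. The size of the increase reflects orientation and thiol reactivity as well as proximity, so it identifies a contact without measuring a distance.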